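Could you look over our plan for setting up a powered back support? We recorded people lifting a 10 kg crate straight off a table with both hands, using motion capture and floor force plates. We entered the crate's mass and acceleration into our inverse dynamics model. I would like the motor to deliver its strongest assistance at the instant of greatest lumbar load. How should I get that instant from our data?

Measure the hand forces before tuning the motor. The table gives up the crate's weight gradually, whereas your model hands it over at once. Peaks in the first and last quarters of handling therefore tend to shift towards pickup or placement, and may be inflated by up to roughly 25%. Your assistance could arrive too early at pickup.

1. Fit six-axis load cells to both handles and record them simultaneously with the force plates.
2. Use crate markers to express the forces, moments and application points in laboratory coordinates.
3. Apply these as external loads over the entire cycle, and remove the crate's mass from the model.
4. Split handling into quarters and time the early and late peaks separately.
5. Confirm that the largest vertical pelvis residual, the model's artificial balancing force, is under 5% of peak net external force. Apply the same test to the root-mean-square values, but remember that averaging can conceal a spike.

Not every lab finds the same discrepancy, so overlay your old and new curves to see whether the timing moves.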